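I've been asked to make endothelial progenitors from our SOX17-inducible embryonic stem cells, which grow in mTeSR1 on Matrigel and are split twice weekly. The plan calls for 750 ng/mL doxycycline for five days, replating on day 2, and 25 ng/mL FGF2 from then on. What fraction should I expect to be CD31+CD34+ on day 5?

The obvious worry is weak induction, but this dose and duration meet the requirement of 500 ng/mL for four to five days.

What strikes me is that all the care begins on day 0, with the preceding weeks taken as given. Living cells retain states acquired earlier, and a fixed procedure needn't reset them. Yeast held longer in slow continuous culture can survive less well when later brought almost to a halt, for reasons nobody knows.

My holding period is the time in mTeSR1. The yeast can't tell me its effect, but for this conversion I should expect only about 50–65% double-positive cells, which I might mistake for the method's ceiling.

Several passages in albumin-free E8 beforehand can bring purity to about 90%. The cause is unknown, and the figure rests on one line. I'll give our cells three passages in E8, as a starting point, then induce them beside the mTeSR1 stock and stain both for CD31 and CD34 on the same day.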